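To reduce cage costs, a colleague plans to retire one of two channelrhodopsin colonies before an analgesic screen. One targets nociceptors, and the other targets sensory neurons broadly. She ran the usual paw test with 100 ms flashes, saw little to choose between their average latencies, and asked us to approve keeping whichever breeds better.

That decision assumes the lines are interchangeable, which flashes cannot show. Their sudden onset forces synchronous firing and can obscure differences between sensory populations. Before closing a colony, test both with flashes and with identical 15 s linear ramps, terminated at withdrawal. From seven or more ramps per animal, obtain its median latency and SD/mean, then compare colonies on both measures. Separation is not guaranteed, but a line that sometimes withdraws very late without treatment could complicate the reading of drug effects. If they diverge, choose by the afferents the screen must address.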